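A flat ATP trace follows an acid pulse in starved Zymomonas bacteria lacking ATP synthase's catalytic part. It looks like a perfect blank. However, these cells are also poor at making ATP by other routes, for reasons nobody knows, so subtracting their trace can inflate the synthase's share.

An RNA helicase mutated to stop ATP hydrolysis can be similarly deceptive. It should hold on to its partner proteins, and it does clamp RNA, yet it may capture a partner less well than wild type, possibly because its shape changes. Each tool has lost something that its user was counting on.

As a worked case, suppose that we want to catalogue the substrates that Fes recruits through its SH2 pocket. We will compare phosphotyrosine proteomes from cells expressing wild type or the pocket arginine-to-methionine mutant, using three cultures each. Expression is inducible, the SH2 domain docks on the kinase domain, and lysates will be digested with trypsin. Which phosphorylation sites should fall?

The comparison assumes that a part with two roles loses only one, although shared structure makes joint failure possible. Recruitment is the intended loss, while catalytic activation, like the other ATP routes or the helicase's grip on partners, is presumed intact. If it is not, Fes sites may fall broadly, and the catalogue will include substrates that never use the pocket.

This folded mutant does show perturbation of its kinase-activating surface without ligand, though the functional cost is uncertain. Before the proteomics, overlay matched, ligand-free ¹H-¹⁵N HSQC spectra of wild-type and candidate mutant SH2 domains. Map moved or missing peaks onto the active-state interface, and choose a nonbinding variant that spares it. Failing that, describe the sites as mutation-sensitive, without claiming pocket-mediated recruitment.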